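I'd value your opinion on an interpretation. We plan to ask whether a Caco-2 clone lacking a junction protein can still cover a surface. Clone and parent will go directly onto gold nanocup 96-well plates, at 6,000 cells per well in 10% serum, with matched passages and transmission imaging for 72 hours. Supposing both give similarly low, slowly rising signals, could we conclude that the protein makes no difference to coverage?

That argument rests on two small readings agreeing, from an instrument blind to everything except its immediate surface. When samples make scant contact with such an instrument, they all read near the floor. Quite different samples can then look alike.

In your design, the shared limit could be the small inoculum and its weak hold on untreated gold. The parent might never show what it can do, so the comparison leans towards finding no difference. You could clear the protein of a role that it really has.

You need a strong parental signal before a match means much. With Caco-2, serum on bare gold may not supply one, whereas polyethyleneimine (PEI) can raise attachment and signal above that surface, poly-L-lysine and collagen IV. This isn't a universal finding, so verify it with your parent line. Coat with 50 µL of 100 µg/mL PEI for two hours at 37°C, including the blanks. Wash twice with sterile water, take baselines in warm medium, and seed 20,000 cells per well, since 5,000–10,000 tends to register sparsely. Keep a few collagen wells for both lines in case PEI covers up an adhesion defect, and confirm final coverage with crystal violet.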